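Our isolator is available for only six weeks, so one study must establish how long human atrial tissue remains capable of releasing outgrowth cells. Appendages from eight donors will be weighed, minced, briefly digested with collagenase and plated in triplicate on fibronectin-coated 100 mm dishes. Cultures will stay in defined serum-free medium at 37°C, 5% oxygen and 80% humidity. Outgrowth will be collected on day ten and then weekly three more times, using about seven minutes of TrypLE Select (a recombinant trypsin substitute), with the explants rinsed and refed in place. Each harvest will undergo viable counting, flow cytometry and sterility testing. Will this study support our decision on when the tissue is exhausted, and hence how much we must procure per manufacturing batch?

Harvests fall on days 10, 17, 24 and 31, leaving eleven days of isolator time. Tissue still producing on day 31 would give only a minimum productive lifetime, but that remains a usable, conservative basis for procurement. Eight donors, with yields expressed per gram, should also give a workable first estimate of variation.

At 80% humidity the dishes will lose water faster than in a nearly saturated incubator. Refeeding resets the concentration, however, so evaporation should not build from one harvest to the next or by itself mimic progressive exhaustion.

The dish surface does carry its history forward. Outgrowth requires cells to crawl from the explant onto something adhesive, initially the fibronectin coating. TrypLE cleaves after lysine and arginine, and fibronectin is readily cut by such enzymes. Each harvest therefore digests some of the coating while releasing the cells. Serum would resupply fibronectin and vitronectin and inhibit leftover enzyme, but this medium has none, and no recoating is described. The cells can secrete matrix, yet the main producers are removed weekly and their deposits are digested too.

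Only the first harvest thus grows on a fresh surface, while the fourth follows three digestions. Tissue age and surface damage rise together, so falling counts could mean either depleted tissue or capable cells with little to grip. Viability and flow cytometry describe only the cells collected and cannot separate these explanations. Mistaking surface failure for exhaustion would inflate procurement, with no time left to repeat the study.

As written, the study measures this procedure's yield but cannot reliably identify exhaustion. I think coating loss is likely, though I am unsure how much yield it will cost. I would assign one dish from each donor's triplicate to have its explants moved onto fresh fibronectin after every harvest, keeping the other two as planned. Call the tissue exhausted only if outgrowth also fails on fresh coating despite successful reattachment, and size procurement from whichever procedure manufacturing will adopt.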